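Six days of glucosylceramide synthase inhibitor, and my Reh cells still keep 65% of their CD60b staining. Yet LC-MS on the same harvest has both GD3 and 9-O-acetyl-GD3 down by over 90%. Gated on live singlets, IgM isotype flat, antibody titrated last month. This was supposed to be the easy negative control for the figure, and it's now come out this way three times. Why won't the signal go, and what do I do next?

Most likely, the remaining signal is on glycoproteins. CD60b antibodies recognize a glycan, proteins can carry similar sugars, and blocking glucosylceramide synthase leaves those intact. In pre-B ALL, clones D1.1 and M-T6004 bind numerous proteins, and sialylated nucleolin is a good candidate here. Your LC-MS shows that the drug worked, so I wouldn't increase the dose or duration.

The other serious possibility is that staining isn't proportional to lipid. A bulky, multivalent IgM can plateau on a dense antigen, so a small residual surface pool may still stain brightly. Less likely is binding unrelated to the glycan, which an isotype cannot exclude.

The quickest way to separate these is to fix treated and vehicle cells in 2 to 4% formaldehyde, extract half of each with cold methanol, and stain. Lipid signal should largely disappear while protein signal survives. Methanol also exposes intracellular epitopes, so pair this with protease treatment of live cells, starting with pronase at 0.5 to 1 mg/mL for 30 minutes at 37°C. Use a protease-sensitive marker such as CD43 to confirm digestion. If pronase removes the residual staining, it is protein-borne. If it resists pronase but goes with methanol, residual lipid is the better explanation.

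Alongside that, treat cells with influenza C or bovine coronavirus 9-O-acetylesterase, with a buffer-only control. True CD60b staining should collapse on either carrier, and signal that survives a working esterase suggests off-target binding. Without the enzyme, try 0.1 M NaOH for 20 to 30 minutes on fixed cells. To confirm a protein carrier, immunoblot delipidated lysate with and without de-O-acetylation, since not every band need be O-acetylated. Enough O-acetylation survives SDS-PAGE and transfer to be detected, though prolonged heat and strong alkali are best avoided. Expect multiple bands, including near 100 and 75 kDa, although Reh may differ. The 100 kDa band may contain nucleolin, which you can check by immunoprecipitating nucleolin and blotting with your antibody.

For the figure, make the esterase your negative control if it removes the staining, and show the inhibitor beside the LC-MS. Label the flow axis CD60b, and base claims about 9-O-acetyl-GD3 itself on the mass spectrometry. An ST8SIA1 knockout is a useful fallback negative for the lipid, though protein-borne staining may persist there too.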